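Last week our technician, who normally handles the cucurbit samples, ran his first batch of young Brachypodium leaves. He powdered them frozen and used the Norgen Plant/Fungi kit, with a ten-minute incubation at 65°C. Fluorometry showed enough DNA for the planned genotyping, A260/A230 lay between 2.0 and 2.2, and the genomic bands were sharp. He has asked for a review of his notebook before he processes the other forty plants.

His procedure is sound, and he should use it for the remaining plants.

The point worth checking was whether the heated lysis suited the tissue. With this CTAB-based kit, young leaves of squash, melon and similar eudicot crops tend to give less DNA at 65°C than at room temperature. The suspected reason is that heat extracts mucilage and other polysaccharides that make the column bind poorly.

These leaves are from Brachypodium, a grass, where that penalty does not appear. He should expect to lose something like a quarter of his DNA if he drops the heat. That estimate has limited support, but his adequate yields and clean extracts leave nothing to correct.

The next batch should run in the same order:

1. Reduce each frozen sample to fine powder, taking 100 mg or less.
2. Pipette in 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds.
3. Keep the tubes at 65°C for ten minutes, turning them over two or three times. There is no established reason to go longer.
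4. Blend in 100 µL Binding Buffer I and rest the tubes on ice for five minutes.
5. Pass each lysate through the filter column for two minutes at 20,000 × g, then bind, wash and elute as the manufacturer describes.
6. Read every eluate on the fluorometer, and confirm that A260/A230 stays near 2.0–2.2 and that the DNA runs as an intact high-molecular-weight band.
7. Dilute each sample for genotyping according to its own concentration.

The first batch does not need repeating, and he does not need a temperature comparison before continuing. The notebook can be signed off as written.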